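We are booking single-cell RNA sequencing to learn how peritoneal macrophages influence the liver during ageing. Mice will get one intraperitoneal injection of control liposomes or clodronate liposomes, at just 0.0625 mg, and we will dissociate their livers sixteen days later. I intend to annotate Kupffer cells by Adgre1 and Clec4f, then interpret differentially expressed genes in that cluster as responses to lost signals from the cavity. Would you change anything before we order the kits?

Yes, because you would probably be comparing original Kupffer cells with their replacements. Small intraperitoneal doses still drain into the circulation, and yours should remove most Kupffer cells by the following day. Incoming monocytes develop into cells expressing both annotation genes. The cluster may regain its size while its expression changes simply because its members are new.

First, add treated and control animals for flow cytometry of lavage, liver and omentum at 24 hours and day sixteen. Count F4/80-high, CD11b-intermediate liver cells regardless of TIM4, then measure TIM4 positivity among them. The omentum seems to suffer partial loss, so assess its TIM4 after dividing macrophages by CD102. These samples also check the extent of depletion in aged mice, which is uncertain.

Second, include a barcoded TIM4 antibody in the sequencing run, keeping it out of cluster annotation. Restored abundance with proportionally fewer positive cells points to turnover. Recruits can eventually become positive, so firm ancestry requires fate mapping.

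Finally, reserve claims about cavity signals for changes reversed by transferring congenic cavity macrophages, and verify where those cells lodge.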